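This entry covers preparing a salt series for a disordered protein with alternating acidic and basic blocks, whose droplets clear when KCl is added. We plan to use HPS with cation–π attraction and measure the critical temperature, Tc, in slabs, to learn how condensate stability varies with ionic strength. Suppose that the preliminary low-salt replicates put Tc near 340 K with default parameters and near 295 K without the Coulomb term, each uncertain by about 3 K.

1. Read the two preliminary values first, because a model can be nearly blind to electrostatics. Full-length FUS is such a case in this force field. Its Tc is statistically unaffected by losing the Coulomb term and hardly affected by doubling it, although moderate salt dissolves real FUS droplets. Its low-salt reference therefore uses a fourfold term, which raises Tc by roughly 4%.

2. Compare the difference with the uncertainty. Here Tc falls by about 45 K, far beyond errors of 3 K, so electrostatics already help to stabilize this simulated condensate.

3. Leave the Coulomb weight at one. A weight of four is the starting point when deletion changes nothing, and this protein does not meet that condition.

4. Take the default low-salt runs as the reference, and hold the hydrophobic and cation–π parameters fixed. Any shift along the series can then be traced to screening within the model.

5. Set the Debye length for each ionic strength in the normal way, and run replicate slabs for the whole series at the standard weight.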